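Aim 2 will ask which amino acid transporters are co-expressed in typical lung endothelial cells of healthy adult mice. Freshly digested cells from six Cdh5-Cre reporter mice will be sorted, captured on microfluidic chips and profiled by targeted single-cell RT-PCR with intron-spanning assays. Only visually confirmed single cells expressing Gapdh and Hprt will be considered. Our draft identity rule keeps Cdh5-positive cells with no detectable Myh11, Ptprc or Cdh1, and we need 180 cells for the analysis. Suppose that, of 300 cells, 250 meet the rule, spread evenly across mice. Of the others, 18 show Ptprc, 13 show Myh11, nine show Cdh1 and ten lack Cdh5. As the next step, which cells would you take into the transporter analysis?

You have 250 qualifying cells against a requirement of 180, with about 42 from each mouse. Numbers and balance are adequate, so what matters is whether the rule admits the wrong cells or removes an important share of the right ones.

The assay detects RNA in a capture chamber, including any from attached fragments or the surrounding fluid. Thus the 40 cells showing Ptprc, Myh11 or Cdh1 might be blood, smooth muscle or epithelial cells, or endothelial cells carrying their material. Cdh5-Cre can also label blood lineages, so some Ptprc is unsurprising. You need not settle each case, because foreign RNA could create false transporter co-expression, and exclusion is sensible either way.

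Could similar contamination dominate the retained cells? Visual confirmation makes whole doublets uncommon, and intron-spanning assays largely remove genomic DNA as a source of signal. A pericyte fragment with little Myh11 could slip through, but sorting and Cdh5 detection both support endothelial identity, and nothing here suggests widespread contamination. Occasional fragments would mainly affect rare combinations, whereas you are asking about typical cells.

Now consider what might be lost. The ten cells lacking Cdh5 could be endothelial cells whose transcript was missed, but they make up only about 3% of the total. Some excluded cells could truly express mixed markers, although such states fall outside your aim. Requiring Gapdh and Hprt may favour cells with more RNA, but it also makes an undetected transporter less likely to reflect a failed reaction. None of this justifies loosening the rule.

Take all 250 qualifying cells into the transporter analysis and leave the other 50 out. There is no benefit in trimming to 180. As you analyse them, check that the main co-expression patterns recur across the six mice, since the animals are your biological replicates. I am confident that this is the right set for describing the common patterns among the endothelial cells you recover.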